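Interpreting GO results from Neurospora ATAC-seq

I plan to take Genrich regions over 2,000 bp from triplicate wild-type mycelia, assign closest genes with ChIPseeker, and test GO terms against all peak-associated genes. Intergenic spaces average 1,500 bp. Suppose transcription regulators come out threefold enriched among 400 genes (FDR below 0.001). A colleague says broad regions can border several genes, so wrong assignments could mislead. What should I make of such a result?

ChIPseeker normally assigns each region to the gene with the nearest transcription start site, without any knowledge of that gene's function. In a genome as compact as Neurospora's, a region over 2,000 bp will often touch two genes, so your colleague is right that some assignments will pick the wrong neighbour.

What matters is which way those errors push. Neighbouring genes mostly have unrelated functions, so a wrong choice usually swaps the true target for a fairly ordinary gene. That pulls the list towards the background and weakens enrichment. To manufacture a threefold excess, the mistakes would have to land preferentially on transcription regulators, and even then those regulators would have to lie beside broad regions unusually often. A single tandem cluster could skew a small list, but regulators are scattered across the chromosomes and you have 400 genes. Your background also went through the same assignment procedure, and it accounts for simply having a peak.

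I would therefore accept the result: genes next to broad accessible regions are about three times as likely to encode transcription regulators as peak-associated genes in general. Misassignment is more likely to have understated this than created it. Report it as an association, consistent with regulators having long, open upstream regions. The ambiguity between neighbours becomes important only when you want to name the target of one particular region.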